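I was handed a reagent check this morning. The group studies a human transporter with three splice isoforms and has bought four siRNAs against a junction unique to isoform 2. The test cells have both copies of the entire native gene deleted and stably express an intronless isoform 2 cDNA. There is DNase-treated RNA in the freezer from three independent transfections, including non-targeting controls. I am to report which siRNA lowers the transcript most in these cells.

Ordinarily I would measure the target alone and rank by what remains. The flaw in that approach appears in cells expressing several isoforms, where the unmatched ones often rise or fall depending on the siRNA, usually by less than the target. A single assay then misses how the ratio has changed.

Can that happen here? The native gene is gone, and the cDNA supplies only isoform 2. Nothing can produce isoforms 1 or 3, so the ordinary approach is right.

I will run qPCR for isoform 2 and a stable reference gene. I need controls without reverse transcriptase, since leftover DNA from an intronless construct would amplify just like its transcript. For each sample I will subtract the reference Ct from the target Ct, subtract the matching control's difference, and calculate 2^(−ΔΔCt). Then I will rank the siRNAs by the fraction remaining, showing the spread across the three transfections. The one that consistently leaves the least is my recommendation for this line, and I will call it a tie if the leaders are within noise.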